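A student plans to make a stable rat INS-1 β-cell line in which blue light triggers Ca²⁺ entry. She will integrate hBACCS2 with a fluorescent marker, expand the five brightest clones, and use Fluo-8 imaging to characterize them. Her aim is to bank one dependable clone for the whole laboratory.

**What does her shortlist assume, and why is that unsafe?**

It assumes that more actuator never means less response. In transiently transfected HIT-T15 β-cells, higher hBACCS2 expression gives smaller responses, with usable Orai limiting the strong expressers. The relationship is unsettled for INS-1 and for stable expression, so she has no grounds yet to discard dimmer clones.

**What should she measure before committing to clones?**

She should image the actuator-only pool across its full brightness range and plot each cell's ΔF/F at 100 s against marker intensity. Nonresponders stay in. Cells with high resting Ca²⁺ or responses beyond the dye's range are counted and excluded.

**How should the plot guide her choice?**

A downward trend calls for comparison with hBACCS2-IRES-ORAI1-IRES-mCherry. In HIT-T15, supplying the matching channel on one transcript yields many responders across expression levels. If Orai also limits her cells, the bright ones should improve, and she should clone from that construct. She should expand dim, intermediate and bright clones and bank the one with the best measured light response.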